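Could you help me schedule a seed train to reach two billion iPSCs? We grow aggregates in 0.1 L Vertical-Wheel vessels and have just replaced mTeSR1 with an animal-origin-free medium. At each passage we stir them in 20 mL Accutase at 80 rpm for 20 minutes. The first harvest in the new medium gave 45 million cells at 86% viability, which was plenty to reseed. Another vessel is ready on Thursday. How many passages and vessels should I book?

Measure recovery on Thursday before booking. After a medium change, stirred dissociation can lose a third to two thirds of the cells while viability stays above 80%, because lysed or DNA-trapped cells never reach the counter. Your 45 million could be half of what grew.

1. Before settling, withdraw 3 mL with all aggregates suspended, typically at 40–60 rpm. Record the remaining volume.
2. Pellet the sample and digest it in 1 mL Accutase at 37°C for 20 minutes, flicking every five minutes and triturating only at the end.
3. Count in triplicate and divide by three for the pre-harvest concentration.
4. Harvest normally. Recovery is 100% × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume).

Set your acceptance limit from replicate mTeSR1 harvests. Since enzyme time is matched, a large shortfall suggests shear, although that explanation is unproven. If recovery fails, build the train in mTeSR1 while testing gentler dissociation.

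Poorly recovered cultures can stall later, so schedule around the new medium only once recovery, fold expansion, and morphology hold through three vessel-to-vessel passages.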